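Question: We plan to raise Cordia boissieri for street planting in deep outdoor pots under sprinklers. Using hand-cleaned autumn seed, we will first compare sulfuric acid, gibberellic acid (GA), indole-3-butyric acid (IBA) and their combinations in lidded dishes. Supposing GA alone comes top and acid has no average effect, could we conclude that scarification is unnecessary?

Best answer: All your candidates face a single test environment, which your crop will never meet. Whichever happens to suit it gains an advantage that may vanish elsewhere. Artificial membranes pose a similar problem: a lipid-polymer blend can look leakier than plain lipid when both are formed with an oil mixture that suits only the lipid.

Your dishes favor GA alone, perhaps by holding it against stones that sprinklers would rinse. On evidence from one site, it does about as poorly outdoors as no treatment, while acid, GA and IBA together bring up roughly half the seed. A zero average can also conceal opposite effects: in dishes, acid hurts without IBA and helps with it.

So no, you cannot drop scarification, or even harmful-looking IBA, before testing the combination in your watered pots. Give 120 minutes in 95% sulfuric acid, neutralize, wash and dry. Soak for 24 hours in 100 mg/L GA, dry, and dust with 3% IBA. Compare this with untreated seed, single treatments and acid plus GA, counting seedlings for at least two months.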